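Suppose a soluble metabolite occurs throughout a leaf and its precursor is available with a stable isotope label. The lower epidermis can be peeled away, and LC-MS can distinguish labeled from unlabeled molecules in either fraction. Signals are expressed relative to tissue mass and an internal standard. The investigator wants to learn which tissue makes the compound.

Begin with the balance for one tissue:

Labeled product = synthesis + import − export − breakdown.

Incubating tissues separately removes import, but the measurement equals synthesis only if losses stay small. They need not, since isolated lupin epidermis loses nearly all its alkaloids within hours. A producer can then read close to zero. Other species may differ, and a fall in unlabeled product during incubation reveals the problem.

To avoid losses caused by isolation, supply the precursor through the petiole of a whole detached leaf, then peel and freeze at harvest.

This restores import, which leads to three further requirements. First, because product is made before it moves, sample repeatedly, for example at 0, 6, 10, 18 and 24 hours. A source tends to lead in labeled abundance and in 100 × labeled / (labeled + unlabeled). Use both, because existing pools affect percentages. Second, because labeling depends on supply, measure labeled precursor in each fraction. Third, because fast import can mimic synthesis, confirm the location through biosynthetic gene expression or imaging.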